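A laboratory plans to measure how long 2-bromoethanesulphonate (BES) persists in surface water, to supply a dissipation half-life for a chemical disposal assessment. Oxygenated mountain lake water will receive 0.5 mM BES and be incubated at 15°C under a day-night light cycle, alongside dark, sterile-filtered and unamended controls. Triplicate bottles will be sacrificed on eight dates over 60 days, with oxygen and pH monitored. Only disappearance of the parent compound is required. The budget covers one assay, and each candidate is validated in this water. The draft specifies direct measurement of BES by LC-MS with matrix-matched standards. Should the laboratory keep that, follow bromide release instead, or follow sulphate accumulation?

LC-MS registers ions at the mass and retention time of BES, and the assessment needs the concentration of intact BES over time. For one to stand for the other, the peak must belong to the parent, its size must track concentration in lake water, and a decline must reflect loss during incubation.

Identity looks secure to me. BES is a readily ionized sulphonate with a distinctive bromine isotope pair, and its likely hydrolysis or elimination products have different masses. Ion suppression could distort the response of such a polar compound, but validation in this water and matrix-matched standards address that. Starting at 0.5 mM should leave ample signal through several halvings. A small, charged, very soluble molecule is also unlikely to evaporate or stick appreciably to bottles, and the dark and sterile-filtered controls will help interpret any decline.

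Bromide would add a step to the inference, since every lost parent molecule would have to yield one free bromide ion promptly. That may well happen, but any product retaining its bromine would make BES appear more persistent than it is. Bromide would be attractive if the question were debromination, whereas only parent disappearance is required here.

Sulphate lies further away still. The carbon-sulphur bond must break, and the sulphur must end up as dissolved sulphate above the lake's background without being taken into cells. BES could convert entirely to another sulphonate and release none. Validating either ion assay shows that the ion is measured correctly, without showing that its appearance matches BES loss.

The compound might barely decline in 60 days, but eight dates in triplicate would then support a useful lower bound on the half-life under these conditions, and changing the analyte would not speed the reaction. Oxygen and pH monitoring will reveal whether the bottles drift from the intended conditions.

I find no unsupported step between the drafted measurement and the quantity required. The laboratory should keep direct LC-MS with matrix-matched standards and run the study as written.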